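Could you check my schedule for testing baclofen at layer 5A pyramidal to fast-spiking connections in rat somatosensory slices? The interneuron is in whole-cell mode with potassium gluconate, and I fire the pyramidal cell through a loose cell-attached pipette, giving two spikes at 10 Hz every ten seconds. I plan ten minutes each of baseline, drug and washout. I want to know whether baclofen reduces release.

Your schedule is reasonable. Early baselines become misleading at this connection when the pyramidal cell is held in whole-cell mode, because dialysing it appears to raise release probability and can nearly double the EPSP within half an hour. Your loose cell-attached pipette leaves that cell's membrane intact. There is no presynaptic dialysis to wait out, so go ahead as planned.

Collect your 60 baseline sweeps, make the usual check that they are steady, and apply baclofen. Confirm that every stimulus evokes exactly one spike, so that missed spikes are not scored as release failures. Monitor the interneuron's membrane potential and input resistance, and discard recordings whose access resistance shifts by more than 15%.

For each connection, compare baseline with the settled drug response. Calculate the mean first EPSP including failures, the failure fraction, and the mean second EPSP divided by the mean first. A smaller response with more failures and a higher ratio supports reduced release, particularly if it reverses on washout.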